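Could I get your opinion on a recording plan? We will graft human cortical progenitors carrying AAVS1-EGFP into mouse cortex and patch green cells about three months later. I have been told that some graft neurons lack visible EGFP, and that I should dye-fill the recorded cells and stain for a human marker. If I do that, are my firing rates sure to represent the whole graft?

No. Staining confirms identity but leaves your sampling unchanged. Some human neurons in these grafts have little or no EGFP, going by sections inspected without counting, and your pipette will miss them. Whether they fire differently is unsettled.

Fill recorded cells with Alexa Fluor 594 and verify them with the human marker STEM121. Identify the wider population of graft neurons in fixed sections using STEM121 plus the neuronal marker MAP2, leaving green for native EGFP. Since that stain cannot guide live patching, present your firing rates as those of EGFP-positive neurons.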